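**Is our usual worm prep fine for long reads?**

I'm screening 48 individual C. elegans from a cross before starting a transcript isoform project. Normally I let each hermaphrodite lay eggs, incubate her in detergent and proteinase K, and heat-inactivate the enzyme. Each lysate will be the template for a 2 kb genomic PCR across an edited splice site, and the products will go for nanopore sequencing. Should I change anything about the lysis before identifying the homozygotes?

Your usual lysis is fine. Warm proteinase K digestion becomes a concern when you need intact RNA from the worm, because transcripts can degrade during the incubation even though yield looks normal. That is when you would bead-mill undigested animals in guanidine buffer. Your template is genomic DNA, which this digestion releases in good condition for PCR, and reading the products on a nanopore instrument does not change that.

Pick each mother into about 5 µL of your lysis buffer with freshly added proteinase K, and check under the microscope that she is in the liquid. Incubate at 60°C for an hour, then at 95°C for 15 minutes so that the protease cannot attack your polymerase. Use about 1 µL in a 25 µL PCR.

Include a wild-type worm, a known heterozygote if you have one, and a no-template control. Check the products on a gel, clean them up, and submit them. Label the plates to match the tubes so that you can recover the progeny of each homozygote.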